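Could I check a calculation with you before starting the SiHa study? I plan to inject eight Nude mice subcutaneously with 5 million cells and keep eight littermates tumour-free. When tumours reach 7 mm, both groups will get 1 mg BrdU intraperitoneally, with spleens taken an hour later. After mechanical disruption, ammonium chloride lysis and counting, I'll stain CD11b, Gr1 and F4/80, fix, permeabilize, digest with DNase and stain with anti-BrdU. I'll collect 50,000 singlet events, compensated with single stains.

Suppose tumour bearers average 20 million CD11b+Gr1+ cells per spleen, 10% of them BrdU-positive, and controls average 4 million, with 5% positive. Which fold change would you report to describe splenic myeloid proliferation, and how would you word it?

I'd report twofold for proliferation, with the absolute count alongside: "The BrdU-positive fraction of splenic CD11b+Gr1+ cells doubled from 5% to 10%, and with a fivefold larger population, labelled cells per spleen rose tenfold." That's 2 million against 0.2 million, but tenfold alone would blend population size with cycling activity. An hour leaves little time for labelled marrow cells to arrive, so this mostly reflects local S phase.

Could nonspecific anti-BrdU binding matter? Incorporated BrdU usually gives a distinct bright population, and both groups share the staining. Even one percentage point of background would only make it 9 versus 4, so twofold stands.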